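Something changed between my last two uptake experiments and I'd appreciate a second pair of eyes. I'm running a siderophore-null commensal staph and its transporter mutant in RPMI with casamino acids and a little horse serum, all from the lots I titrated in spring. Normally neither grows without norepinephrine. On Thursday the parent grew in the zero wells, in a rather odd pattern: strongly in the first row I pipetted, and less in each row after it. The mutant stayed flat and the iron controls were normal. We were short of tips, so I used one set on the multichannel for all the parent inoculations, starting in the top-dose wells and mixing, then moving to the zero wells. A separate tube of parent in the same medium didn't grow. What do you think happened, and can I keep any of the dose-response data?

You almost certainly carried norepinephrine from the top-dose wells into the zeros on the tips. Mixing coated them, the first zero row received the most, and each later row got less as they rinsed out. The separate tube staying blank clears the medium and the inoculum as prepared, and the flat mutant fits growth that still depends on the transporter. A microlitre carried into 100 µL is 1% of your top dose, which can be plenty.

I wouldn't use Thursday's parent curve for an EC50 or threshold. The zeros are invalid, any lower doses those tips visited are uncertain, and if the tips went back into the reservoir, the inoculum picked up norepinephrine too. The top-dose wells inoculated first are still good qualitative evidence that the parent responds. You can also keep the mutant data if it had its own tips, and your earlier experiment is unaffected.

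Repeat with the same lots and freshly made norepinephrine, using fresh tips for each dose. If tips are still short, dispense cells into all wells first, then add norepinephrine from lowest to highest, leaving the zeros untouched. Put some zeros at both ends of the plate. If you want proof, add one spare series in which you deliberately repeat Thursday's order. It should reproduce the fading pattern while the clean zeros stay flat.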